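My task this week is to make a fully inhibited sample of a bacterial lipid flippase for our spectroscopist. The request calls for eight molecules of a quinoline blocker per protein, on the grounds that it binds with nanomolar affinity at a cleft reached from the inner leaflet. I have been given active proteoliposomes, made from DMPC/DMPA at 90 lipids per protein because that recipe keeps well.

The detail that stops me is the pairing of short, saturated lipids with a drug that must travel through them. Eight equivalents will probably leave activity nearly untouched. Such bilayers can raise the dose requirement by a factor of about thirty, possibly through poor penetration, though support for generalizing that is thin.

So I will also reconstitute in native-like POPE/POPG (4:1) at 90:1. Both batches get an ATPase titration from one to at least 300 equivalents, with an hour's room-temperature preincubation and their own vehicle controls.

Forcing the dose is unattractive. Maximum membrane loading is drug/(drug + lipid), which rises from 8% at eight equivalents to 77% at 300, where the bilayer itself may fail.

If the batches differ, I will compare drug–chain cross peaks by proton magic-angle-spinning NOESY (protein-free vesicles, heavy water, one drug per five lipids, 50–400 ms), remembering that mobility also affects them.

I will hand over whichever preparation is inhibited at a low dose, with basal activity checked and a drug-free twin for a new fingerprint and reference.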